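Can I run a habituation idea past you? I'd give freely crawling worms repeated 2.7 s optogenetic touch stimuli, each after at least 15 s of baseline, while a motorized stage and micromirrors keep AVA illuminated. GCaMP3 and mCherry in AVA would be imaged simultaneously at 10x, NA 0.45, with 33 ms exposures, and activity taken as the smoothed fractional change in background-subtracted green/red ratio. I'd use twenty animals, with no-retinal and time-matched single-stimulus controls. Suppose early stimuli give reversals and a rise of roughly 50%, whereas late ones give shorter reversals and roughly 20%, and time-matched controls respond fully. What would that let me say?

Your ratio responds to calcium, but also to anything that affects green and red unequally. Reversals bring blur and focus shifts, so shorter reversals could conceivably give smaller artefacts. However, both colours come from the same cell at the same instant, and most of those changes divide out. At roughly 0.2 mm/s, a worm moves only about 7 μm per exposure, before stage compensation, and the modest NA is fairly forgiving. Without a calcium change, I'd expect small, irregular residuals. A sustained 50% rise, or the 30-point difference, would require a large and consistent colour imbalance, which is unlikely with a well-resolved cell.

Bleaching or deterioration under continuous illumination could also shrink late responses. Your time-matched animals, given the same imaging light, respond fully, so that explanation fails. Likewise, quiet no-retinal animals would exclude stimulus light leaking into the signal or driving reversals by itself.

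The remaining question is whether the opsin itself desensitises, since only the repeatedly stimulated animals would experience that. Channelrhodopsin recovers over seconds to tens of seconds, so it could contribute at your shortest intervals. Its loss should mostly settle within the first few pulses, though, whereas habituation usually builds over many. A gradual decline would favour habituation, and a weakened response to real anterior touch after training would confirm a change beyond the opsin.

You could say that repeated optogenetic activation of touch neurons produces a stimulus-dependent, habituation-like decline in reversals, accompanied by a real reduction in AVA's calcium response. The decrement is therefore already visible at the command interneuron, so it cannot be purely muscle fatigue. You couldn't place the plasticity in AVA itself, because reduced sensory input would look the same, or read the fall from 50% to 20% as a proportional fall in calcium.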